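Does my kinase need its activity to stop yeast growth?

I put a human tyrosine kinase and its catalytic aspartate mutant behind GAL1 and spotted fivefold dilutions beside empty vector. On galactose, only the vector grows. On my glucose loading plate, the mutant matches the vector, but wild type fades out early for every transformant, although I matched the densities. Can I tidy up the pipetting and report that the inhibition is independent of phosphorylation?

GAL1 is not completely off on glucose, and a few molecules of a potent enzyme can modify many targets. Your glucose plate is therefore a low-expression experiment, and its weak wild-type row supports dependence on catalysis. Galactose raises expression by orders of magnitude, so even a barely active mutant may stop growth. Two blank rows cannot show that activity is irrelevant.

Repeat with fresh, independent transformants kept in selective glucose medium, since raffinose relieves repression and may select suppressors. Adjust to an OD600 of 1.0, spot 4 µL of each fivefold dilution on both sugars, and incubate at 30°C for three to five days. Base your conclusion on the plate where the mutant grows and wild type struggles, using the vector as the reference. A gap of k spots means roughly a 5^k-fold difference.

Also confirm by blot that the mutant is made after brief induction. Residual activity is only an inference, because abundant protein can itself be harmful. If a second active-site substitution restores growth on galactose at similar protein levels, leftover catalysis is implicated.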